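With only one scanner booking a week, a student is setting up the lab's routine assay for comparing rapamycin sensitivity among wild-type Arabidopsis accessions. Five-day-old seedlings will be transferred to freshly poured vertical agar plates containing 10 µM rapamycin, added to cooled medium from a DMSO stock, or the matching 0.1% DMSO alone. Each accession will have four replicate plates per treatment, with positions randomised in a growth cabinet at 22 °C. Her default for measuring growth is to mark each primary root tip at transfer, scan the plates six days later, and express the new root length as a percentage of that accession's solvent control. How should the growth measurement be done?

The matched solvent, replicate plates and randomised positions deal with DMSO and cabinet effects, while normalising within each accession allows for different baseline growth rates. Space deserves a quick estimate. Roots growing 5–10 mm a day will add 3–6 cm, which fits on a standard square plate if the seedlings start near the top.

The expected signal is more troublesome. Wild-type Arabidopsis responds weakly to rapamycin on agar, because its FKBP12 supports inhibition of TOR poorly. Raising the dose is unlikely to help much, as 10 µM is already around the limit of aqueous solubility. The measurement therefore needs to preserve a modest effect.

A six-day total does that only if inhibition lasts. A 40 ml plate would hold 400 nmol of drug, which a few milligrams of seedlings are unlikely to exhaust. However, rapamycin also breaks down in water, over hours to days depending on conditions. Fresh plates and cooled medium protect the starting dose, but do not maintain it through six days in a lit cabinet at 22 °C. Its lifetime in these plates is unmeasured, but a half-life of two days would leave only an eighth by the end.

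Meanwhile, young roots accelerate, so the total is weighted towards the days when exposure is probably weakest. Suppose controls add 10 mm in the first two days and 35 mm in the next four. A 30% inhibition confined to the first period would give a final length of 93% of control, easily lost in plate variation. Accessions could also rank differently because of recovery or late growth, rather than initial sensitivity. A single length cannot separate these possibilities.

Scanning after two days would capture an early response but miss a slow one. Fortunately, time resolution needs no extra bookings, since marks on the plate preserve the growth history, and two-day increments of about a centimetre are large beside a fine pen mark.

She should mark each root tip at transfer and at the same time every day, handling all plates alike, then scan once on day six. Elongation over the first 48 hours, relative to that accession's solvent control over the same interval, should be the primary measure, with the later segments showing whether inhibition persists, builds or fades.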